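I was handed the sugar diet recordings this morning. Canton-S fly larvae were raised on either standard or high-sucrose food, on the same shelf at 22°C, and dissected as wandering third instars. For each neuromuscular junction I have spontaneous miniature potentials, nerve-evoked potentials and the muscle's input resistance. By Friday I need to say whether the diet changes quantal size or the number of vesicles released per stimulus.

Is my baseline sound? I would worry if these larvae carried a muscle Gal4 driver, which alone can lower quantal size and push release up, especially after warm rearing. I would then need a driver-only reference. But these are plain Canton-S grown at 22°C, so neither a driver nor heat is involved, and the standard-food group is the right control. I'll divide each junction's mean evoked amplitude by its mean miniature amplitude to get quantal content, then compare size and content between diets as usual.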